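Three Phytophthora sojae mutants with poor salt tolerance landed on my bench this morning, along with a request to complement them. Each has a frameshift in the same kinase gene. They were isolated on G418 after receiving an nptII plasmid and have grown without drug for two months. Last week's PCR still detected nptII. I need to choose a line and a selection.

That band doesn't rule out G418. Fresh nptII works in a completely silenced recipient, whereas a partly silenced one would give me many untransformed colonies. I'll choose a line with no growth whatsoever on 50 μg/ml G418 and no nptII transcript by RT-PCR, checked against actin and a resistant line. Since the evidence is sparse, I'll also confirm that its protoplasts regenerate well but give no G418 colonies without plasmid. If it passes, I'll introduce the kinase construct with new nptII plasmid and select at that same dose.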